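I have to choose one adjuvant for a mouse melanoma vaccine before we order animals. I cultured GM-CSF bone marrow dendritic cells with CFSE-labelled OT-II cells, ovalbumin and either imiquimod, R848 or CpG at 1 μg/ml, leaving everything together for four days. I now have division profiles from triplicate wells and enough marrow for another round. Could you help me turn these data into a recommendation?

Use that marrow before choosing. These agonists make your dendritic cells release nitric oxide and prostaglandin E2 (PGE2), so your profiles mix stimulation with suppression.

Repeat vehicle and each agonist, with and without ovalbumin, in four arms from setup: solvent, 40 μM L-NMMA, 10 μM indomethacin, and both. Blocking nitric oxide synthase with L-NMMA rescues little until indomethacin also blocks cyclooxygenase. On day four, measure division, live counts, CD4 death, nitrite by Griess assay and PGE2 by ELISA.

Divide each response by the ovalbumin-only response in its own arm, because the drugs raise that baseline too. The double block estimates stimulation, while the solvent arm shows suppression.

Do not simply recommend the best rescued agonist, which may perform worse in animals. Give weight to low nitrite, low PGE2 and mild suppression without drugs. The evidence for that predictor is thin, so compare T cell expansion in a small immunisation pilot around day eleven before committing to the tumour work. Keep the inhibitors as culture tools, outside the vaccine.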